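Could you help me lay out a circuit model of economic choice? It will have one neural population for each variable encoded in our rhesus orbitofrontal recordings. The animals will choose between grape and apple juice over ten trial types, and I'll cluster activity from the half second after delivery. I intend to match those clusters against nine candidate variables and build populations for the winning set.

Your architecture depends on the number of variables, so test that before building. With these recordings, the highest adjusted mutual information (AMI), leaving aside two-cluster solutions, gives roughly half as many variables as regression and names different ones. You could omit populations you need. However, the analyses aren't like-for-like, and nobody knows the true number.

1. Pool sessions with identical trial types and similar relative values. Centre and unit-normalise responses and candidates, then add mirrored responses.
2. Run spherical k-means over a range of cluster counts. Score each subset by AMI between the clusters and the responses' nearest signed variables, disregarding two-cluster peaks.
3. Run regression, accepting variables while each explains at least a further 5% of responses.
4. Put simulated responses with planted variables through both analyses, matching your trial types, correlations, noise and session variability.

If AMI recovers the planted count, treat a small circuit as a serious candidate and compare the methods in one window. If it undercounts, build first at regression's count, using AMI's best subset of that size. Present the best subset at every size alongside the model.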